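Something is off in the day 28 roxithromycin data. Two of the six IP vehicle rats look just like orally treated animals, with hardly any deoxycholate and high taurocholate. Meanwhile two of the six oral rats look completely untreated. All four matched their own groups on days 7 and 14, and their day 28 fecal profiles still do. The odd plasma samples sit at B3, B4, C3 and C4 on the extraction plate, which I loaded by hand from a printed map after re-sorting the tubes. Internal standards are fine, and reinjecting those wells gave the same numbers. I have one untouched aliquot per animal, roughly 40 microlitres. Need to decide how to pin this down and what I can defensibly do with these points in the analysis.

My best bet is that two pairs of samples were swapped during re-sorting or loading. Reciprocal changes in four adjacent wells, with unchanged fecal profiles, are hard to explain biologically. Reinjection and good internal standards cannot tell you whose plasma went into a well.

The other possibilities are a mismatch between the plate map and injection sequence, or mislabelling at collection, which could also affect your reserves. I'd check in this order:

- Compare the printed map, sequence file and tube order, looking for exchanged rows or columns. Photograph the racks before moving anything.
- Look for roxithromycin in the existing data or extracts (positive mode, m/z 837.5). Provided the last dose was recent enough, drug in the two supposed vehicle samples and none in the two oral samples strongly supports a swap.
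- Re-extract the reserves from those four rats plus two unaffected rats per group, with blanks and QCs. Test your method at 10 to 15 µL on spare plasma first, so you keep enough for a repeat. Have a colleague blind the samples and witness loading, and measure both bile acids and drug.

What you can defend depends on the result:

- If the reserves match their expected groups, use the new values for all four, provided the unaffected samples agree between runs. Keep the originals and document the replacement.
- If the reserves are still reversed, including the drug, suspect collection labels and check the bleed and dosing records. Relabel only with independent evidence identifying each animal. Otherwise, exclude all four as identity failures.
- If drug levels fit the labels but the bile acids remain odd, keep the points and check fasting and sampling times.

Don't reassign samples from their bile acid profiles, because that uses the outcome to define the groups. Write down your rule before the rerun, and report results with and without these four. A mixed model will let you retain their day 7 and 14 data.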